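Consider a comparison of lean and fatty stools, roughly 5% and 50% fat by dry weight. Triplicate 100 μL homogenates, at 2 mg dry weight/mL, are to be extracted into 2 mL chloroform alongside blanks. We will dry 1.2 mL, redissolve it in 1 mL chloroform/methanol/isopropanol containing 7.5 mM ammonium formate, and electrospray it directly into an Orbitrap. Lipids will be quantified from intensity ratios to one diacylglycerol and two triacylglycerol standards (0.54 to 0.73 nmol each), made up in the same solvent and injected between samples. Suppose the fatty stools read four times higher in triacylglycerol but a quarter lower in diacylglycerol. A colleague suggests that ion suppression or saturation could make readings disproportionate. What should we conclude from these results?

The fatty stools very probably contain more triacylglycerol, but the fourfold figure is unreliable, and we cannot conclude that they contain less diacylglycerol. They may well contain more.

The colleague is right because the standards are injected separately. They ionise in clean solvent, whereas each sample's lipids compete for charge with everything else in that extract. The ratios can correct instrument drift, but not suppression within a sample.

Each portion contains 200 μg of dry stool, of which 60% is carried forward. That gives roughly 6 μg/mL of fat in the lean infusion and 60 μg/mL in the fatty one. The latter is around 70 μM if counted as triacylglycerol, and more if much is free fatty acid, a range in which electrospray response commonly stops being proportional. Suppression will therefore fall hardest on the fatty group. A response just 25% lower would explain the entire diacylglycerol decrease. If response were halved, the true changes would be an eightfold rise in triacylglycerol and a 50% rise in diacylglycerol. Triplicates would repeat this bias, and blanks would not reveal it.

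We should add the standards to each homogenate before extraction, so that they share its losses and suppression. We should also dilute the fatty extracts to a similar total lipid concentration and confirm that analyte-to-standard ratios hold steady on further dilution before comparing the groups.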